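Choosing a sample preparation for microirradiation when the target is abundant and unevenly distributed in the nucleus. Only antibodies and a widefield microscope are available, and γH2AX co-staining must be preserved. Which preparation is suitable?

Use detergent pre-extraction in CSK buffer before fixation, adding RNase A if the target binds RNA or concentrates in nucleoli or speckles. This removes much of the background that a widefield microscope cannot reject, while γH2AX remains in chromatin.

Prepare CSK with 10 mM PIPES pH 7.0, 100 mM NaCl, 300 mM sucrose and 3 mM MgCl2, adding 0.7% Triton X-100 and 0.3 mg/mL RNase A fresh. After irradiation and recovery, extract twice for 3 minutes at room temperature, rinsing with PBS after each. Fix in 2% paraformaldehyde for 15 minutes, then block and co-stain as usual. Extracted cells detach easily, so use coated glass and pipette gently.

Compare these alternatives in the first run:

- CSK with Triton alone is better when the background is mostly soluble protein, or when recruitment itself depends on RNA.
- Milder extraction, with 0.2% Triton for 2 minutes on ice, suits weakly bound targets or fragile cells.
- Direct fixation in 4% paraformaldehyde preserves transient binding and shows what extraction has removed.

If bright nucleoli hide the stripe, try 40 nM actinomycin D for one hour before irradiation. Inhibiting polymerase I releases some nucleolar proteins, so check that yours disperses and background γH2AX stays low. High doses also inhibit polymerase II and can impair recruitment.

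Choose the condition giving the best ratio of stripe to adjacent nucleoplasm, using γH2AX to locate the track. Put γH2AX in far-red and the target in green, and include an irradiated sample without the target antibody, because bleed-through from a bright γH2AX stripe can look just like recruitment.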